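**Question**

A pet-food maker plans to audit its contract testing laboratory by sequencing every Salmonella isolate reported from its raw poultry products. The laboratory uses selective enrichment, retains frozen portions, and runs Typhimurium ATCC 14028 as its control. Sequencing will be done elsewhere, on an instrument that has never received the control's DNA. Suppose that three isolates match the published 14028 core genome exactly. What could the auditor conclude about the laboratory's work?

**Model answer**

The obvious worry, that control reads leaked into the samples during sequencing, can be dismissed because that DNA has never been on the instrument.

The weaker point is the audit's reliance on identity with a reference to assign blame. Identity locates a source only when there is one place in which that type could have been picked up. A reference in worldwide use can have unchanged descendants elsewhere, possibly because fresh escapes continually replace lines that die out.

Here the control culture is one candidate, and the poultry is another, since this lineage occurs in livestock. An auditor who counted three false positives might fault a competent laboratory and clear food that really contains Salmonella.

The supportable conclusion is that the isolates belong to a lineage found both in stocks and in the field, and that their source is unresolved. An exact match does not prove contamination, although contamination remains possible. The auditor should examine worksheets for simultaneous manual handling of control and samples, which would make it more plausible. Whole assemblies should be compared with the laboratory's stock: engineered markers indicate laboratory origin, whereas newly acquired natural plasmids or prophages favour an outside one. Most genomes show neither. Supplier records should be reviewed, and retained portions, or better still unopened packs, cultured by a laboratory that does not use 14028. Until then, the three positives stand provisionally.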